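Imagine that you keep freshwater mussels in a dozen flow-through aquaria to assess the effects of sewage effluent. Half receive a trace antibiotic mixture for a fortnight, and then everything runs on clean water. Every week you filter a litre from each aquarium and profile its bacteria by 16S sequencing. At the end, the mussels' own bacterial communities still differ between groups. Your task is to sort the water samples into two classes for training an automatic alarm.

You might count everything after the first dose as disturbed. Yet water can lose its shift within a week of washout while the animal stays altered, and weak doses may need two weeks to show. Those timings come from sparse fish data, so measure yours. For each date, using training aquaria only, compute Bray–Curtis distances at equal depth and run PERMANOVA against same-day controls. Assign "disturbed" only when treated-to-control distances exceed control-to-control and baseline distances, and drop unclear dates. Otherwise you teach your alarm to ring at normal water.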